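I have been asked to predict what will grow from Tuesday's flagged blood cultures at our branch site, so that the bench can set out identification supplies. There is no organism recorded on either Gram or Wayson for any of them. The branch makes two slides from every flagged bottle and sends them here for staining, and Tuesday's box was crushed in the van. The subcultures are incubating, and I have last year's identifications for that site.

A hasty forecast would overstate yeasts by treating these bottles as negative on two stains. That enrichment arises when smears are actually read, because easily seen bacteria drop out and the frequently missed yeasts stay behind. But nobody examined Tuesday's slides, and the box held every flagged bottle's smears, so nothing has been filtered out. I will take each group's frequency among the branch's flagged bottles last year, multiply it by Tuesday's bottle count, and have the bench prepare for the normal range of organisms, with a few spares.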